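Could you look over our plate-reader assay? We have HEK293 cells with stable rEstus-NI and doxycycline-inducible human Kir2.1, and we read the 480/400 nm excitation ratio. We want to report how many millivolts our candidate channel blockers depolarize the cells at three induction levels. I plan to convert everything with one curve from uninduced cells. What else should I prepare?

I would change the sensor first. Kir2.1 can halve the rEstus-NI response, and strong expression can move its midpoint positive by tens of millivolts or flatten it altogether. Each induction level therefore has its own curve, even with a ratio readout. Suppression needs no current, so do not assume that blocking the pore releases the sensor. A good blocker could look inactive.

Because Kir2.1 is your target, keep it and move to rEstus2s-A79W, which is almost fully resistant and only slightly slower.

Next, clamp uninduced cells and cells at each doxycycline dose from −120 to +80 mV. Scale fluorescence to the −120 mV value and find the decrease at +80 mV, ΔF. Calculate loss = 1 − ΔF(induced)/ΔF(uninduced), and compare fitted midpoints. Use channel-free cells as the reference if your promoter leaks.

Finally, build a ratio calibration for each induction level, accounting for the optical differences between rig and reader. Whether bound blockers change the interference is unknown, so repeat a curve with your lead compound present. Drop any induction level whose curve is nearly flat.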